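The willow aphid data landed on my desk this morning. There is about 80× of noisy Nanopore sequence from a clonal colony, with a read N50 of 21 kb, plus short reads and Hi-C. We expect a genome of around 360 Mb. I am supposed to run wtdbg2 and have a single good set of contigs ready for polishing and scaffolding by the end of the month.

My first instinct is to sweep the parameters and take the top row of the results. That assumes the other runs are just poorer copies. With ordinary versus homopolymer-compressed seeds they may not be, probably because each finds overlaps the other misses. Two such drafts can combine into something more complete and less fragmented than either.

So I need one run with `-x ont -p 0 -k 17` and one with `-x ont -p 19 -k 0`. I'll add up the bases in reads over 15 kb before setting `-L 15000`, and reduce the cutoff if depth looks short.

Next comes the part I mustn't skip. With the same BUSCO version, lineage and options, I'll pull the complete identifiers from each full table and count those found only in the poorer draft. That count over the total searched gives an approximate upper limit on the gain, although some genes won't carry over. An alignment will tell me whether either draft runs through the other's contig ends. If the poorer one brings no genes and no joins, I can drop it.

Otherwise I'll give quickmerge the fuller draft as query, starting at `-ml 10000` with `-l` around the N50 of the other. I'll score all three before polishing, because unequal consensus quality would distort BUSCO. I want more complete genes and longer contigs, with duplication about level and a length near 360 Mb. A bigger N50 alone could just mean bad joins. This recipe has little testing behind it, so I'll run Flye as well and use that if it is better.

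Afterwards I'll run Racon three times and Pilon three times with the short reads, then purge haplotigs using our own depth histogram. Finally, short-read k-mers will expose absent or doubled sequence, and the Hi-C map will show joins that need breaking.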